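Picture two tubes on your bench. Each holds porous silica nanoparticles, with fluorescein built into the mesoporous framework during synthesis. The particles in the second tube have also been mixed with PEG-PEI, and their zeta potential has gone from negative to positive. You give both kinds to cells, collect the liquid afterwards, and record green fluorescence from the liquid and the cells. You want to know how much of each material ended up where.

You might assume that equal light means equal material. You might even predict that the positive coat repels protons and brightens the dye. In fact, be ready for coated particles that are five to twenty times fainter in neutral buffer. Zeta potential does not describe conditions inside a pore. PEI may trap protons there, although the mechanism is unsettled and the range is only a provisional guide.

So measure it. Wash both preparations alike, match their silica concentrations, and read them at one gain. Subtract the blank from each, then divide coated by bare. That is your relative brightness.

For amounts in the liquid, get the dye out of the particles. Add sodium hydroxide to one molar and rock overnight. Do the same to standards made from each dosing suspension in the same medium. Excite at about 490 nanometres, read at 520, subtract the blank and divide by that formulation's own slope.

Can your brightness factor rescue the cell readings? It cannot, because intracellular pH shifts the emission again. An uptake ratio needs a pH-insensitive label or a label-free measurement.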